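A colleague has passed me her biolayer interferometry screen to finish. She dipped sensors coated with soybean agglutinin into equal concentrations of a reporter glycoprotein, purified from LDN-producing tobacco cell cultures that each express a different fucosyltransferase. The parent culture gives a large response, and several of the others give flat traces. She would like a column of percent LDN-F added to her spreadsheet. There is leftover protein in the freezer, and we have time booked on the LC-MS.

I could compute one minus the ratio of sample response to parent response, but that only measures lost binding. A sensor has the same blind spot as a lectin blot: an antenna without GalNAc is as silent as LDN-F. In Nicotiana benthamiana, hybrid FucT9a can abolish binding while making much fucosylated terminal GlcNAc, whereas schistosome FucTD and FucTE make mainly LDN-F. That knowledge comes from a single carrier and host, so these cultures need their own measurements.

I'll start with an anti-LDN-F blot that includes the parent. Then I'll run PNGase A-released glycans on the LC-MS, with and without a combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest. The parent's antennae should vanish, while both fucosylated products persist. After allowing for label, charge, and core fucose and xylose, I can recognize fucosylated GlcNAc by a mass 203 Da below single LDN-F.

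She'll get two semiquantitative columns, one per product, each calculated as a fraction of all glycan signal in the digest. I'll check the LDN-F ranking against the blot before sending them.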